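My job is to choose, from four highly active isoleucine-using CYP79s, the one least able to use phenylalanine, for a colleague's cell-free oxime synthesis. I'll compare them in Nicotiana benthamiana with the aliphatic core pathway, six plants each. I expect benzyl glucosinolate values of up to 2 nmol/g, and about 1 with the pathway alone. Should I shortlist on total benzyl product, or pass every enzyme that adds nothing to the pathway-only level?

The second rule sets its pass mark using tissue that lacks the very thing all the candidates bring, a busy enzyme. If activity itself lowers a baseline, it leaves room under the old mark for an unwanted product to go unnoticed.

These leaves can lose their benzyl background entirely when a strong CYP79 is expressed. There are few observations behind that, and competition is an unproven explanation, but all four of mine are strong. One giving 1 nmol/g might be making every bit of it, and yet would pass alongside one giving none. I could hand over an enzyme with exactly the side activity that my colleague wants to avoid.

I'll shortlist on the totals, because the pathway-only level isn't a dependable zero. I'll report them unsubtracted, with main-product yields and detection limits, next to that control and a CYP79D2 control at identical strain doses. CYP79D2 uses valine and isoleucine, so if it clears the benzyl peak, a comparably active candidate that retains the peak is suspect. I won't subtract the CYP79D2 value either, as suppression may differ between enzymes. A clean profile holds only for the pathway supplied, so the finalists get a repeat with the aromatic set, and then a microsomal oxime assay with phenylalanine alone.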